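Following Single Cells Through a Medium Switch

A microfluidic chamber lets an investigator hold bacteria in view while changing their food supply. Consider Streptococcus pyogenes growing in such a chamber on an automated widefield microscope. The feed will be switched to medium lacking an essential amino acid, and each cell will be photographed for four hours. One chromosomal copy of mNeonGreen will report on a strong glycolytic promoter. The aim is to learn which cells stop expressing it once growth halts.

A reporter must be visible before its disappearance can mean anything. Untagged mNeonGreen is bright but lingers in arrested cells. The customary remedy, an ssrA tag ending in ASV, makes it almost invisible in this species, and tracking cells cannot recover that missing signal. Calculating brightness as proportional to 1/(growth rate + decay rate) gives false reassurance, because ASV is far dimmer than predicted, for unknown reasons.

Append the full S. pyogenes ssrA tag with an LDD ending instead. Despite its reputation as non-degradable, it allows roughly half the signal to disappear in three hours without synthesis, while costing little brightness.

Prepare untagged and promoterless strains at the same locus. In RPMI-based defined medium, start with a 100× objective and 300 ms exposures, and verify that growing cells stand well above background. Published expectations cannot replace calibration here, since the evidence is narrow. Block translation during growth and again at arrest, then compare starved cells with blocked ones imaged on the same schedule. This design resolves shutdown over hours, but cannot distinguish differences of minutes.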